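A protein coat surrounds each Halobacterium cell. Viability PCR needs a dye to enter dead cells and block amplification of their DNA, but brine weakens the dye and the coat probably obstructs it, so some dead cells count as alive. Whatever a reagent cannot reach escapes its action.

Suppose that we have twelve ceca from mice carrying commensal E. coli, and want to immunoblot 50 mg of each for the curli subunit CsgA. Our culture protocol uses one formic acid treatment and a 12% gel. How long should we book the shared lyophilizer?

Debris may keep acid from the fibers much as the coat seems to hinder the dye. Unbroken fibers stay in the well, making positive ceca look negative. This can happen with Salmonella in gut tissue, where three rounds release monomer and dimer. For E. coli it remains a suspicion, so book four days and include a pilot.

1. Boil the powdered tissue in SDS sample buffer and wash the pellet twice.
2. In a hood, disperse it in 500 µL of 90% formic acid.
3. Freeze at −80°C for one hour, then lyophilize for 24 hours in acid-compatible equipment.
4. Repeat steps 2 and 3 twice, stopping equal pilot aliquots at zero and one round.
5. Blot with the wells attached. Signal should shift from well to bands. Treat well-only samples again before scoring them.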